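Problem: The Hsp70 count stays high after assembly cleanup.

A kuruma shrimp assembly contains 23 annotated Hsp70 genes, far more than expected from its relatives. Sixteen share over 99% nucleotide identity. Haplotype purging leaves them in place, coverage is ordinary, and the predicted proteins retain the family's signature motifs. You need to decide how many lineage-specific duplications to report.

Possible cause: A large endogenous DNA virus may carry one Hsp70 gene and be present many times. These copies are real, so purging and depth checks can pass them. Introns and intact motifs do not establish host ownership either.

Diagnosis: Identify the surrounding repeat before counting duplications. Compare the loci with known endogenous viruses and align their flanks. Extend any shared sequence through successive BLASTN searches until both ends emerge, seeking three loci to support each stretch. Keep contigs without obvious viral matches, since they may hold the host-like portion. Search the translated consensus with viral polymerase, capsid and envelope profiles.

Map it back, choosing a cutoff from the observed identities. Nonoverlapping matched bases divided by consensus length estimates its copy number, as does half the number of host junctions. Compare that with sixteen, then check each gene's membership.

Remedy: Exclude virus-borne copies from host duplications, list them separately and screen the relatives likewise. Leave ambiguous fragments unresolved, since decayed insertions may defy reconstruction. Assess copies in ordinary host sequence as usual.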